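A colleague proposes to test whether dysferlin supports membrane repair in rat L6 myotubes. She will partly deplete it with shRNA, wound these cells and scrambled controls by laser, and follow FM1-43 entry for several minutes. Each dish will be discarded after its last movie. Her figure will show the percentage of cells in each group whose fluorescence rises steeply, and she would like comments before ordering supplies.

The dishes will be thrown away before anyone knows what became of the wounded cells. That matters if many traces fall between success and failure. With partial annexin A6 knockdown in one human myotube line, about half do, although most wounded cells detach within an hour and few controls follow. Counting only steep rises then risks understating the effect. The finding varies among laboratories and isn't established for dysferlin or rat cells, so she should check her own cultures.

She should order gridded dishes and map targets and untouched neighbors in both groups. Controls with and without calcium will help her separate low plateaus from large continuing rises, with everything else reported as undetermined. An hour after wounding, she should score every mapped cell, stain for viability, and compare the fractions lost across independent experiments, keeping vanished cells in the totals.

Because loss might reflect adhesion or off-target effects, she should also test whether unrepaired traces predict it, and add a second hairpin.

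Clean traces would justify her original figure, while detaching neighbors or attached dead cells would disqualify attachment. Given ambiguous traces and wound-dependent loss, she should show loss, viability and all three trace classes.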